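Anyone using an antibody against DNA:RNA hybrids would naturally assume that a darker spot means more hybrids. But the usual antibody, S9.6, also binds double-stranded RNA that survives routine cleanup. You have to digest that away, then count only what a hybrid-specific enzyme removes. Naming a signal after one molecule doesn't stop others from adding to it.

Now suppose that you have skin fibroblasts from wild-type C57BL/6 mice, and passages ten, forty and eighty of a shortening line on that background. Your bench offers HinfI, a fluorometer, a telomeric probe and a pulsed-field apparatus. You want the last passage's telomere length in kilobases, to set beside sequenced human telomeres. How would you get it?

Your gel sizes everything between the last cut and the chromosome tip, and a measurement that inclusive overstates any one component. The repeats are your hybrids, and the subtelomere is your stray RNA. It happens to contribute roughly 10 kb here, enough to make very short telomeres look comfortably human.

Your enzyme can't trim it away, but your probe sees only repeats. So quantify the digests, load all four equally, and plot each lane's mean length against its total signal. Check that the points form a line, then extend it to zero signal. What length remains when there are no repeats? The subtelomere. Subtract it, and report the corrected length, with its uncertainty, beside the raw mean.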